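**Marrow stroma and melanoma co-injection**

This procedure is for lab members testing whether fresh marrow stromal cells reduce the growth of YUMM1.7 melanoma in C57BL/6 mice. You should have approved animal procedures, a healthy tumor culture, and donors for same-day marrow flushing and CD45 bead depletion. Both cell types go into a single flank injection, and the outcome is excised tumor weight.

1. Make 10⁵ stromal cells with 10⁶ melanoma cells your primary test. The customary choice of equal or excess stroma can conceal suppression, which may be clear at a ratio of 0.1, slight at 1, and lost at 2.

2. Run ratios of 0, 0.1, 1, and 2 at that fixed tumor dose. Laboratories do not all see the same behavior, so check the curve for our line. Add 0.03 if possible, since 0.1 may not be optimal.

3. Allow about twelve mice per group and weigh tumors at about two weeks. Growth is variable, so repeat the best ratio independently.

4. After a null result at 1 or above, try 0.1 before altering anything else. The preparation may be sound and merely overdosed.

5. Include an equal number of CD45-positive control cells to distinguish stromal activity from the effect of adding any cells.

6. Do not compensate for poor persistence with extra stroma, because the cells appear to act early.

7. Record the doses beside every negative finding, because it applies only to them.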